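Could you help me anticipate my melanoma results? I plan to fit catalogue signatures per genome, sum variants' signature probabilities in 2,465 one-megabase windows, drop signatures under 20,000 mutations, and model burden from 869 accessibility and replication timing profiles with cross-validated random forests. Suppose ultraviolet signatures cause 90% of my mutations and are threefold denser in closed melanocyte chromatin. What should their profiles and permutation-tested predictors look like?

A variant's signature probabilities depend on its substitution, its sequence context and that genome's fitted exposures, so summing them gives each signature's expected count per window. Would assigning each variant wholly to its likeliest signature change the picture? That could matter for a minor signature sharing contexts with ultraviolet damage. But with ultraviolet causing 90% of mutations, most C>T changes at dipyrimidines will have a combined ultraviolet probability near one, so both methods give almost the same ultraviolet landscape.

Expect the main ultraviolet signatures, SBS7a and SBS7b, to clear your cutoff easily and closely track total burden, peaking in closed, late-replicating windows and dipping in open, early-replicating ones. The contrast should approach threefold, softened where a megabase contains both states.

Their forests should predict held-out windows well. Melanocyte accessibility, if represented in your panel, should rank among the strongest significant predictors, with greater accessibility predicting fewer mutations. Late replication should predict more. Because many of the 869 profiles are correlated, related tracks will share importance and their exact order may vary between folds.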